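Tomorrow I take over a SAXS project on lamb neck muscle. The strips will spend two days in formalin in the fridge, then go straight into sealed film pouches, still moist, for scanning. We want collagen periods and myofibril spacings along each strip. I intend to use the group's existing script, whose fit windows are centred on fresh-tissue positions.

Do the windows need moving? After Technovit 9100 embedding they would: on thin evidence, that leaves myofibril peaks near 1.4 times native q and removes collagen's peaks even where collagen is present. With embedding planned, I'd first compare raw, pretreated and embedded pieces.

But these strips stay unembedded and moist. Two days in cold formalin keeps the collagen period within 0.25% and the muscle peaks near native. I'll glance at the summed profiles as always, since post-mortem muscle sometimes lacks myofibril peaks, and run the script with its windows unchanged.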